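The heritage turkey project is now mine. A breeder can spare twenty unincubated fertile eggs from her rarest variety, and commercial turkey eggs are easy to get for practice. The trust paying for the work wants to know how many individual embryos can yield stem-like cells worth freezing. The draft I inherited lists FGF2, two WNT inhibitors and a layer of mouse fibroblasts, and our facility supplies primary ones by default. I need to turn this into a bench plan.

First I must specify STO as the feeder line. The facility's default could waste most of these eggs. In this medium, chicken embryos usually give colonies on STO, while something like nine in ten fail on primary fibroblasts, and doubling up the inhibitors doesn't repair that. The evidence is slim even for chicken, and I can't assume turkey follows it. I'll therefore use commercial eggs to check both feeders and settle the inhibitor doses before touching the rare ones.

To prepare, I'll expand STO in DMEM plus 10% fetal bovine serum, arrest the cells with two hours of mitomycin C at 10 µg/mL, wash them, and freeze aliquots for the whole job. On the eve of dissection, I'll thaw some into 24-well plates coated with 0.1% gelatin.

Each area pellucida gets dispersed by gentle pipetting and goes into a separate well with IWR-1, XAV-939 and FGF2 at 4 ng/mL. I'll replace the medium every day. Two or three days in, I'll lift the colonies with five to seven minutes of Accutase and replate on fresh STO in 12-well plates. I won't borrow mammalian FGF2 doses, which hurt passaging in chicken, or PD0325901 and CHIR-99021, which cost colonies. Widespread differentiation will send me back to the feeder batch.

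The trust's number is embryos with stem-like colonies over embryos seeded. I'm looking for flat colonies with big nuclei and obvious nucleoli. I'll also compare POUV, SOX2 and NANOG with fresh turkey blastoderm, stain both for SSEA-1, and see whether embryoid bodies form ectoderm, mesoderm and endoderm.

I anticipate weaker gene expression than in the embryo and only several passages of growth, so I'll freeze promptly and do a trial thaw. My report must also say that these vials carry no demonstrated ability to enter the germline or bring the variety back.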